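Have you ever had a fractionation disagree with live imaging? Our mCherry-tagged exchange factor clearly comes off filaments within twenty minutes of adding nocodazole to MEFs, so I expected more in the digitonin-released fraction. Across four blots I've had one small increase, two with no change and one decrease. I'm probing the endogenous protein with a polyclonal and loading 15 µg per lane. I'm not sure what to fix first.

The two methods can easily disagree, because imaging shows where a protein sits while fractionation shows what survives extraction. I'd fix the extraction first, especially if it is cold. Ice-cold washes and buffer depolymerise microtubules in the controls too, which can erase the difference.

Reprobe your existing blots for alpha-tubulin. If released tubulin doesn't rise consistently with nocodazole, start with the first two points below. If it does, concentrate on the last two.

1. The extraction may be variable. Treat with fresh 10 µM nocodazole for 20 to 30 minutes, then rinse and extract at 37 °C in 80 mM PIPES pH 6.8, 1 mM MgCl2, 1 mM EGTA and 25% glycerol with protease inhibitors. Keep drug in the treated samples' buffers. Titrate digitonin from 25 to 200 µg/mL for a timed five minutes, choosing the lowest dose that releases most GAPDH.

2. Loading 15 µg can hide differences in recovery. Collect both fractions in matched volumes, load equal cell equivalents, and calculate released signal divided by released plus retained. The retained side may be more sensitive: going from 80% to 95% soluble is only a 1.2-fold rise, but a fourfold fall in what remains.

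3. The polyclonal may be reporting another protein. Confirm the band by knockdown or knockout, and run a dilution series to check that the signal is linear.

4. The fusion may behave differently from the endogenous protein, since overexpression can exaggerate filament binding. Fractionate the tagged cells and compare both bands on one blot. If only the fusion shifts, repeat the imaging at lower expression.

If tubulin shifts cleanly but neither form does, the factor may wash off control microtubules during extraction, or move onto membranes or actin after treatment. Imaging the mCherry cells as you add digitonin will distinguish these. In either case, I'd switch to quantifying endogenous protein on microtubules in directly methanol-fixed cells, using a validated antibody.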